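Plasma amino acid analysis is meant to show what was circulating in a mouse. Yet blood left on ice for two hours can lose most of its arginine and gain ornithine, probably through the enzyme arginase. When one normal constituent becomes another after sampling, the result looks like physiology.

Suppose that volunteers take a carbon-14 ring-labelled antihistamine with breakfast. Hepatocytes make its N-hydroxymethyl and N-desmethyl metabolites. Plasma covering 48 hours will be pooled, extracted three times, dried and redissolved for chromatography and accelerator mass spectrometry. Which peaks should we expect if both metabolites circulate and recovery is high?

Here too, a changeable compound waits before measurement, so expect less of it and more of its product.

| Mouse blood | Drug profile |
|---|---|
| Holding on ice | Extraction and drying |
| Arginine falls | N-hydroxymethyl may fall |
| Ornithine rises | N-desmethyl may rise |
| Conversion alone would preserve the sum | Label recovery preserved |

The hydroxylated peak may be missing altogether, probably through formaldehyde loss during workup, leaving a plausible but incomplete list. That breakdown needs no enzyme, so removing protein is insufficient.

Freeze untouched aliquots before pooling. Before finalizing the list, give them one cold protein precipitation without evaporation, and run high-resolution LC-MS promptly beside the processed extract. Search at parent plus 15.995 Da, confirming by retention time and fragmentation. Report anything found only in fresh aliquots as circulating but unquantified.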